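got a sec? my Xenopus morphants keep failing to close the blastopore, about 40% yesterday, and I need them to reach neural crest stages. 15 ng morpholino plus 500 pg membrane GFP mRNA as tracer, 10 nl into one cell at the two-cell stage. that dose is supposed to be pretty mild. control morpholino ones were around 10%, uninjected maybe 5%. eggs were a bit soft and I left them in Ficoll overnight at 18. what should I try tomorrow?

I'd drop to 5 nl and titrate the morpholino tomorrow. With 40% against 10% in the control, most of the failure comes from your morpholino, either through toxicity or because the gene is needed for gastrulation. Soft eggs, the large volume and overnight Ficoll probably add to it.

Try 5, 10 and 15 ng on one firm clutch, with 15 ng control morpholino and uninjected siblings. Cut the GFP to 100 to 200 pg, which is plenty for tracing. A tracer that controls tolerate might still worsen a partial knockdown, so include 15 ng without GFP, and switch to fluorescent dextran if those close better. Heat the morpholino at 65°C for five minutes, spin it, and recalibrate your drop.

Also inject a set at the eight-cell stage, putting 2 to 4 ng in 1 to 2 nl into the lateral side of one dorsal animal blastomere. That reaches neural crest while largely sparing mesoderm, so it's your best chance of getting usable neurulae.

After two to four hours in Ficoll, move them to 0.1x MMR with gentamicin, well before gastrulation. Keep them uncrowded at 16 to 18°C, remove dead ones promptly, and inject about twice what you need.

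If every group improves, including 15 ng, handling, eggs or tracer dose were the main trouble. If failure follows morpholino dose, use the lowest that gives a crest phenotype. Should it persist, rescue with morpholino-resistant mRNA or try a second morpholino to distinguish a real early requirement from toxicity.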